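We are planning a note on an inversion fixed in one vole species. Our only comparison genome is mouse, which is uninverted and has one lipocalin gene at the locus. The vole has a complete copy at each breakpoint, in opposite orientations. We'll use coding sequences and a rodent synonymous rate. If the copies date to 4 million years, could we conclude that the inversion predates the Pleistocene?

**Reply:** That inference needs the dated event to coincide with the one you name. If it might merely have come first, its age limits how old the later event can be, while leaving every younger age open.

Your lipocalins could have duplicated 4 million years ago and been separated by an inversion during the Pleistocene, making the claim false.

An inversion falling between tandem copies imitates one that creates them through staggered breaks, and mouse branched off too early to tell which occurred. Drosophila shows that the first route must be taken seriously, though its frequency in voles is uncertain.

For now, write that the inversion is no older than approximately 4 million years, assuming no later gene conversion. To say more, inspect the noncoding breakpoint DNA for an arbitrarily copied segment, and type related voles. On a dated tree, the carriers' common ancestor and their split from the nearest noncarriers will bracket the inversion.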